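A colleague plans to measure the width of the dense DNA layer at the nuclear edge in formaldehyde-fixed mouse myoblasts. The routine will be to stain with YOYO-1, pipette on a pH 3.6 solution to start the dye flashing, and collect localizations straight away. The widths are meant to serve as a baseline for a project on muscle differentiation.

I would replace the pipetting step. Abrupt acid shrinks fixed HeLa nuclei, by about 40% in volume in acidified water, so these widths could read short. Gradual acidification distorts them much less. Seal the myoblasts in freshly made PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose, and record after three to five hours. Because preservation is established in HeLa, compare volume and replication-focus spacing in the same mouse nuclei by confocal imaging before and after acidification. Build the baseline from slowly acidified samples once that check holds.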